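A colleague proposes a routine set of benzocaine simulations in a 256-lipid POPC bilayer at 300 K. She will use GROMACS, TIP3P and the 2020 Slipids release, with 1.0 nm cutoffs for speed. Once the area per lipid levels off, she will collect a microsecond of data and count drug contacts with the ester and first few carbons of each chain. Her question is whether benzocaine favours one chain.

She should swap in the original Slipids POPC parameters. For this lipid and temperature, the 2020 release describes the headgroup and glycerol order better but the sn-1 order several times worse. It creates artificial splitting at sn-1 C2 and C3 and removes the depth offset between the esters, exactly where she will count contacts. Watching the area cannot reveal this, as the versions give the same value at 1.4 nm cutoffs.

Next, she should lengthen both cutoffs to 1.4 nm, alongside Verlet lists, particle-mesh Ewald and dispersion corrections. Her 1.0 nm setting would leave the original with too large an area. If speed is essential, 1.2 nm behaves much like 1.4 nm with that version.

Because her conclusion concerns one chain versus the other, duplicating the main drug run under the update is a reasonable safeguard. The defect is known for solute-free bilayers, and it may or may not shift benzocaine's contacts.

Her report should list what remains imperfect. The original is the weaker model for headgroup and glycerol order, and it misrepresents splitting at g1. Splitting at sn-2 C2 and C3 is wrong in either release.

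Should she need the update for continuity with other work, it must qualify first. She would simulate drug-free POPC under both releases for around 200 ns with matched settings, then check individual hydrogens against 300 K NMR order parameters, carbon by carbon. A release is suspect if its mean absolute sn-1 error is about 0.03 as opposed to 0.01, if the paired hydrogens on sn-1 C2 or C3 are over 0.02 apart, or if its esters share a mean depth. The depth criterion is workable, though it comes from structural expectation and has no direct depth measurement behind it. These signs detect the fault without identifying its source.

An update that qualifies can be kept, while a pass by the original alone settles it the other way. Failure of both calls for an audit of topology, settings, sampling and analysis.

I recommend approving the project with the original POPC and 1.4 nm cutoffs.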